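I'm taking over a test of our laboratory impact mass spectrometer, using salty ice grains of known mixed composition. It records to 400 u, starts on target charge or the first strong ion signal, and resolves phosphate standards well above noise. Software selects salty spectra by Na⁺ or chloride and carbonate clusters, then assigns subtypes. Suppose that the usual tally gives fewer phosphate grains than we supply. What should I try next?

Most people would blame sensitivity, but the phosphate standards stand well clear of the noise.

I'm more interested in the selection before the tally, since criteria suited to the majority can reject a real minority wholesale. In apples, a DNA-match cutoff borrowed from relatives rejects true clones of certain mothers, which score low for unknown reasons.

My counterpart would be phosphate grains whose recordings start on Na⁺ and therefore omit it. Without the other salts' clusters, they would be discarded, and I might wrongly blame grain delivery. This apparently happens in Cassini's Cosmic Dust Analyzer, probably lowering phosphate's share nearly threefold. On our instrument it's only a suspicion.

I'll crop impact-triggered spectra just after Na⁺ and reclassify them, then search the ion-triggered rejects for peaks at 125, 165 and 187 u. If phosphate selectively drops out, I'll compare subtypes only among impact-triggered spectra and check that fraction against our known mixture.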